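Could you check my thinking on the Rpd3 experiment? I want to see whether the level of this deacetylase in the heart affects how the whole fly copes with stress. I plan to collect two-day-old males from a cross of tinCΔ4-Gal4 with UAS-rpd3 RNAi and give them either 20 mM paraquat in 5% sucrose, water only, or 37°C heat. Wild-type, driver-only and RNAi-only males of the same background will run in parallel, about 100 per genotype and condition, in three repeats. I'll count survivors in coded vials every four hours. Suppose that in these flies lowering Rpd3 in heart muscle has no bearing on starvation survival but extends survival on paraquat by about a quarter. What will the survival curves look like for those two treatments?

The first thing I'd ask is whether the knockdown stays in the heart, since lowering Rpd3 in fat body or neurons could also alter stress survival. To mislead you, the driver would need substantial activity in such a tissue. But tinCΔ4 is a well-established cardiac driver with restricted expression, and you are supposing that the benefit arises in heart muscle, so I see no reason to change the prediction. Your driver-only and RNAi-only males cover insertion effects and leaky hairpin expression.

Roughly 300 flies per genotype and treatment, counted every four hours, should readily resolve a 25% difference. Absolute times will depend on background and temperature, so my figures are only rough illustrations.

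On water alone, all four curves should overlap within normal scatter, starting flat and then dropping steeply around two days. On paraquat, the three control curves should fall together, while the knockdown curve sits to their right in each repeat, with a median about a quarter longer: around 45 hours if the controls reach half survival at 36.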